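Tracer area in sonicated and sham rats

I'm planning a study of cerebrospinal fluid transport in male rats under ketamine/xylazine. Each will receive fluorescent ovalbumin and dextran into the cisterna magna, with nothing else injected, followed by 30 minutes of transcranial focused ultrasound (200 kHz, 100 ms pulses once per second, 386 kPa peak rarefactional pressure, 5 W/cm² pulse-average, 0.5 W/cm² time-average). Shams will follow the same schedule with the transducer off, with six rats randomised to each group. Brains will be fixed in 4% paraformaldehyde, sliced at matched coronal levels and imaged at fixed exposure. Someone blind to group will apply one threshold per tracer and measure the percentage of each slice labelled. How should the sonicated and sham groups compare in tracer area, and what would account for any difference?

Diffusion carries an ovalbumin-sized molecule only roughly 0.3 mm through brain in 30 minutes, and a large dextran less, so wider labelling depends on fluid flow. Taking absorption as roughly 1 neper per metre, 5 W/cm² exerts about 70 N/m³ on tissue. A comparable force along fluid channels 40–100 µm wide would drive roughly 10–80 µm/s during pulses, or a tenth of that on average. Although crude, this is appreciable beside natural perivascular flow of around 10–20 µm/s, which ketamine/xylazine preserves. Flow through the much narrower interstitial gaps would be negligible.

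Heating is a competing explanation. The time-average intensity deposits roughly 0.01 W/cm³, which perfusion limits to a few tenths of a degree, somewhat more near bone. Diffusion changes only about 2–3% per degree, too little to matter much.

Cavitation and blood–brain barrier opening also deserve consideration. The mechanical index is about 0.86, enough to open the barrier with injected microbubbles, but none are present, and this pressure is unlikely to cavitate unseeded tissue. The tracers are also already in the cerebrospinal fluid.

Sonicated rats should therefore show a larger labelled area than shams, most plausibly because acoustic streaming and pulsed radiation force enhance transport through subarachnoid and perivascular spaces. The gain should be clearer for ovalbumin if the dextran is much larger, since that would remain mostly near surfaces and vessels. Its exact size must be measured, and area alone would not prove the mechanism or demonstrate faster clearance.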